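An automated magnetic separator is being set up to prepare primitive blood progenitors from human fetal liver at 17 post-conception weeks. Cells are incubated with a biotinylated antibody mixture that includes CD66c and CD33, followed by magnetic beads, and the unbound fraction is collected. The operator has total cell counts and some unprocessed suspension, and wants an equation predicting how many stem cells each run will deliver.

A separator's output arises from antigen binding: cells carrying enough beads are retained, whatever their developmental potential.

Let S be the number of phenotypic stem cells loaded, f the fraction captured through antibody binding, and r the recovery after other losses. The yield is then Y = S × (1 − f) × r.

Marrow experience suggests that CD66c contributes almost nothing to f. In second-trimester liver, however, both CD66c and CD33 are spread widely through the CD34+ population, so f must be measured.

Stain unprocessed, Fc-blocked cells with each cocktail antibody in its own fluorescence channel, using fetal fluorescence-minus-one thresholds. Within CD34+CD38−CD45RA−CD90+CD49f+ cells, the fraction at risk from these two antibodies is P(CD66c+) + P(CD33+) − P(both positive). Count the last term directly, since independence is not assured.

This only approximates their contribution to f, because dim cells may escape capture. Confirm it by counting the same phenotype before and after a small separation. No reference value is established, so repeat across donors, and omit both antibodies unless the loss is close to zero.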